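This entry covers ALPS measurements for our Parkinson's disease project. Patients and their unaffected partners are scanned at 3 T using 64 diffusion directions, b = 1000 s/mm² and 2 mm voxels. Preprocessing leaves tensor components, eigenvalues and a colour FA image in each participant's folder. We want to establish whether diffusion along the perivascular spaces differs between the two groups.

A voxel's colour records only its dominant direction, so left–right fibres can inflate Dxx in convincingly blue or green tissue with normal FA.

1. Divide the middle eigenvalue by the smallest, because crossings raise this ratio.
2. Blacken voxels above 1.8 on a copy of the colour image. This key step makes suspect tissue visible. The cutoff is empirical, so verify on pilots that it removes known crossings and preserves coherent tracts, then freeze it.
3. Conceal diagnoses to prevent biased choices, and select the ventricular body slice that best distinguishes blue from green.
4. Using the copy, put 2 × 2 voxel regions in both bands bilaterally. Avoid blackened voxels and lesions, which distort diffusivities.
5. Compute (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).
6. Report independent placements on the original image as well, because inflation may differ between patients and partners.

Masking misses minor crossings and those below about 50°. It lowers values partly by construction and may exclude real perivascular signal. Do not describe either index as validated for glymphatic function.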